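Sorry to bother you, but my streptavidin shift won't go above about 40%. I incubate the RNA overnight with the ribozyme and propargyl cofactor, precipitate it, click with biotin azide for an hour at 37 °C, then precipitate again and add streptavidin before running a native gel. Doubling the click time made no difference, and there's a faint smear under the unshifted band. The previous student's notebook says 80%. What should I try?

My first suspect is the click reaction. The smear suggests copper-mediated RNA damage, and once air has consumed the ascorbate, extra time adds nothing. Try 0.5 mM CuSO4 premixed with 2.5 mM THPTA, 0.5 mM biotin azide, and 5 mM freshly dissolved sodium ascorbate added last. Use phosphate or HEPES at about pH 7, without Tris or EDTA, for 30 to 60 minutes at room temperature in a small, capped tube. Stop it with 5 mM EDTA before precipitating.

The next possibility is that only 40% of the RNA is propargylated. These cofactors can decay in storage and overnight, so use a fresh aliquot and add a second dose after a few hours. Anneal the RNA with about a twofold excess of ribozyme before adding magnesium. Leftover biotin azide could also be occupying your streptavidin, since one precipitation may not remove it. Add a desalting spin column, then titrate streptavidin from two to ten tetramers per RNA.

The quickest way to separate these is intact mass analysis before and after the click. Unmodified RNA points to the ribozyme step, a persistent +38 Da peak points to the click, and complete biotinylation points to binding or the gel. If your ribozyme targets adenosine N3, count any +56 or +28 Da peaks as propargylated too, since that base can ring-open and then deformylate while staying clickable. Without MS, take a commercial alkyne oligo through the click and cleanup, and run a biotinylated oligo as a binding control. If both shift fully, concentrate on the ribozyme step. If only the biotinylated one does, fix the click or cleanup.

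Run a sample from each stage on a denaturing gel too. A smear that precedes the click implicates RNase or overnight magnesium exposure, so use fresh solutions and shorten the incubation. If copper damage persists, biotin picolyl azide lets you drop to about 0.1 mM copper.

Finally, check how the previous student measured that 80%. If they followed labelled substrate and you stain all the RNA, ribozyme running near your unshifted band could make a good reaction look poor.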